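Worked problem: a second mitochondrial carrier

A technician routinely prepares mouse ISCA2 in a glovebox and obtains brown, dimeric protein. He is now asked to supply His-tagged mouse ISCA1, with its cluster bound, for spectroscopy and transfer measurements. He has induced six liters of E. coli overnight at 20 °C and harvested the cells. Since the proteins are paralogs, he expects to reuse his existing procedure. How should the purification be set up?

He should begin in cold air. Despite its kinship with ISCA2, this protein can aggregate in a glovebox while holding nearly one [2Fe–2S] per dimer on the bench. Because outcomes vary between groups, he should also process part of the harvest anaerobically in identical buffers.

Spectra are judged first, as oxygen can rearrange a cluster without releasing it. Agreement permits choosing whichever route delivers more soluble holoprotein, and disagreement favors the glovebox. Success in air alone calls for independent identification of the cluster, such as Mössbauer spectroscopy of intact cells. The transfer measurements still require oxygen-free conditions.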